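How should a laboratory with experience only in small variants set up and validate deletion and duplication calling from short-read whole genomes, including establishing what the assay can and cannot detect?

Pair a read depth caller with a breakpoint caller, such as GATK gCNV with Manta, or use DRAGEN, on PCR-free genomes at 30× or more. For gCNV, train on about 100 samples processed alike. Define the intended sizes, regions and acceptance criteria first, tune on separate samples, then lock the pipeline.

Benchmark against GIAB HG002 using Truvari. It represents large events and duplications poorly, so add roughly 60 to 100 positives established by array or MLPA, spanning single exons to megabases and including sex chromosomes. Coriell samples can fill gaps. Detecting 59 of 59 events supports 95% sensitivity with one-sided 95% confidence, but only for the class tested.

Report sensitivity and precision separately by type, size and repeat context. Don't infer detectability in tandem repeats from sequence uniqueness and depth alone, since even distinctive junctions, especially of duplications, can have very few correctly sequenced Illumina reads crossing them. Run replicates across batches, downsample to establish minimum coverage, and mix samples if you intend to claim mosaic detection. Independently confirm a selection of new calls to measure false positives.

State the limitations on every report. These usually include tandem repeats, small duplications, low-level mosaicism and genes with close paralogues, such as SMN1 and PMS2, which need dedicated methods.

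In routine use, inspect every reportable call and confirm borderline ones by MLPA or droplet digital PCR. Track coverage evenness and calls per genome, since a jump often reveals a poor library.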